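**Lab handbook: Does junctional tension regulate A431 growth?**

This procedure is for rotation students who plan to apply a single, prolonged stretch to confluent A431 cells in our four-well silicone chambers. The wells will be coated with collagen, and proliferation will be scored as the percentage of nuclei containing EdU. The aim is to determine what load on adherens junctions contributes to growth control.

1. **Set up stretched and static chambers with both vehicle and a focal adhesion kinase (FAK) inhibitor.** Stretch alone leaves A431 labeling largely unchanged, whereas inhibition exposes a junction-dependent decline. FAK activation probably counterbalances that decline. Laboratories disagree on the result, so check it in your batch.
2. **Start 10 µM PF-573228 two hours early and keep it present.** Dose the matching static chambers too, to account for the drug's baseline effect.
3. **Maintain 20% uniaxial stretch for six hours, then two more with 10 µM EdU.** This labels cells while they are loaded.
4. **Blot for phosphorylated FAK Tyr925.** Stretch should raise it and the drug should prevent the rise, showing that blockade worked.
5. **Calculate stretched over static labeling for each treatment.** A lower value with inhibitor fits masking. Repeat runs with detachment or almost no static labeling, as they are uninterpretable.
6. **Block FAK a second way.** The compound could itself make cells sensitive to stretch.
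7. **Repeat the inhibited pairs with α-catenin and control knockdowns.** Verify depletion, since leftover junctions may preserve the decline. If knockdown eliminates it, record it as junction-dependent.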